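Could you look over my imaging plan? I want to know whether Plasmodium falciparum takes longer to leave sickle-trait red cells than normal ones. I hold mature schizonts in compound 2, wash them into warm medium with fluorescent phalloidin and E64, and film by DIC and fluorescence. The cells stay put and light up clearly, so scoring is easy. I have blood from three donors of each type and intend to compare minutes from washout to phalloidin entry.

Take E64 out of the dishes you time. Besides blocking host rupture, it can delay vacuole rupture and poration, roughly doubling their time from washout and widening the scatter. It may also shrink a real difference between your groups, even when both receive it.

1. Hold all samples in 1 µM compound 2 for the same period, between 4 and 6 hours.
2. Wash into 37°C medium with phalloidin alone, counting from washout.
3. Start filming at a fixed time within about 4.5 minutes. Choose your window from a 30-minute pilot without E64.
4. Use fast frames, because poration precedes rupture by seconds. If you miss it, report rupture time as its upper bound.
5. Record cells that have already burst as rupturing at or before the first frame, and report the fraction that never bursts.

Keep a separate E64 dish to ask whether poration happens at all. Reports of the delay are mixed and evidence for masking is thin, so compare the gap between blood types with and without E64 across independent experiments.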